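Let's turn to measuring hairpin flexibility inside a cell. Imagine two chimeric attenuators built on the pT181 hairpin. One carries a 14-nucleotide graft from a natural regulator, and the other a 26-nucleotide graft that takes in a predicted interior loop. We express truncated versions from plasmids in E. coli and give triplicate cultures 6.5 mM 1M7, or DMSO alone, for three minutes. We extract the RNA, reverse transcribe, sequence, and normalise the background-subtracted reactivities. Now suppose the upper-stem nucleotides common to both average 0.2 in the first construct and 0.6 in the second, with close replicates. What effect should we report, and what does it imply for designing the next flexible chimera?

The comparison concerns identical nucleotides in two contexts, so an artefact must affect one hairpin much more than the other.

DMSO can weaken base pairing, and its blank cannot reveal this because it contains no probe. At the few percent typical of such additions, however, it lowers melting temperatures by only a few degrees at most, far too little to open a stable stem. The 1M7 acylates flexible 2′-hydroxyls, and an adduct could loosen neighbouring pairs, but modification inside cells is sparse, so most hairpins are hit once or not at all. Its hydrolysis releases some acid, equally in both cultures. With a half-life of roughly 15 seconds, it is spent by three minutes, so unfolding during extraction cannot add signal.

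Reverse transcriptase may stall differently on the two hairpins, but the DMSO subtraction addresses those stops, and ligation preferences should be similar at shared sequence. Normalisation could shift the scale because the grafts differ, but producing this result alone would require a threefold shift, which is unlikely for such similar RNAs and would be obvious at other shared positions.

The effect to report is an increase of 0.4 in mean normalised reactivity, about threefold, indicating a more flexible upper stem with the longer graft in cells. This does not mean threefold more unpairing. The next flexible chimera should retain the natural interior loop and its flanking pairs. Since the grafts also differ in length and sequence, a loop-closing mutant would confirm the cause, and attenuation should be tested in the full-length construct.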